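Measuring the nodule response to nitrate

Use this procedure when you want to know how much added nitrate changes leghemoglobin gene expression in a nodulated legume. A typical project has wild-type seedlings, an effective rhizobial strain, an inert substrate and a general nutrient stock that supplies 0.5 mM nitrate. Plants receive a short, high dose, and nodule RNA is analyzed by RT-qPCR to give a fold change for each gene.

The baseline has the greatest influence on your result. Plants nodulate well on the general stock, but its nitrate can already repress leghemoglobin, making the response look roughly half its true size.

1. Use a nitrogen-free medium, such as Broughton and Dilworth, for all plants from inoculation until week four. Effective nodules will feed them.
2. For two further days, hold controls at 0 mM and treat with 5 or 10 mM KNO₃. Give another nitrate-free group matching KCl to expose salt effects.
3. Apply 0.5 mM as a separate two-day treatment. For each gene, f = 1 − (expression at 0.5 mM / expression at 0 mM). This shows what that background conceals, since apparent fold repression = true fold repression × (1 − f).
4. Harvest at a single age. As Lotus japonicus nodules mature, Lb1 drops steeply and Lb2 slowly, while Lb3 holds steady.
5. Assay genes individually, because abundant, less responsive Lb3 would swamp a combined signal. Lotus Lb1 and Lb2 have nearly identical coding regions, so put one primer in the 3′ untranslated region for Lb1 and one in the 5′ untranslated region for Lb2.
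6. Correct for amplification efficiency and divide by the geometric mean of two references verified as stable, such as ubiquitin and eIF4A. Express results against 0 mM to capture the full change.
7. Verify that KCl plants resemble controls and that class 1 phytoglobin transcripts rise at the high dose. That rise argues against general RNA loss.

The evidence is limited to short exposures in Lotus and does not establish changes in protein or fixation. Add a group grown continuously on 0.5 mM if you need its effect. You may keep that background for non-fixing plants, or to study an increase from that level, provided you describe the result as low versus high nitrate.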